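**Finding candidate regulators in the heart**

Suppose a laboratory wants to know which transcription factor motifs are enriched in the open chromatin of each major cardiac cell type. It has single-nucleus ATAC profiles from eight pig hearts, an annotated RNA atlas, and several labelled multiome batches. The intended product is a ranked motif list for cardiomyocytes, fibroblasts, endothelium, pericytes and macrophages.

Motif lists inherit annotation errors, since wrongly labelled nuclei bring their open sites into another type's profile. It is tempting to use peaks throughout, as the motif search requires them and the multiome permits it. For labelling, however, gene activity is the better starting point. Relief from sparse counts appears to be worth more than distal detail.

Define activity as fragments overlapping a gene or the 2 kb before it, normalized the same way in multiome and query. Code the atlas's K labels as +1 and −1, and regress them on normalized expression by partial least squares (PLS), tuning from K components by cross-validation. Apply this model to multiome RNA. Regress the rescaled, continuous scores on multiome gene activity with a second PLS model, apply it to the query, rescale, and assign each nucleus its highest-scoring type.

Now return to peaks. Pool nuclei by type and animal, identify type-specific sites, and test motifs against GC-matched background peaks.

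Because the advantage is sparsely documented, particularly for subtypes, confirm it by comparing both inputs' mean per-type error on withheld multiome batches.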